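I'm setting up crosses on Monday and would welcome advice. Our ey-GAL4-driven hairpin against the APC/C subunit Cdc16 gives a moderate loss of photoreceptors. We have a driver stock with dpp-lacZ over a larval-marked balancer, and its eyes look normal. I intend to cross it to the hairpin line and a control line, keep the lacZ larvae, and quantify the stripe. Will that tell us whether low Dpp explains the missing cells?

You also need larvae that never inherited lacZ. With APC/C partly depleted, dpp-lacZ can abolish a furrow that would otherwise form and advance poorly. Neither normal eyes in your stock nor normal staining intensity excludes this.

Outcross the balancer first, so it doesn't become another variable. Cross driver-bearing reporter heterozygotes to the hairpin and control lines in one incubator. Among offspring with the driver, identify reporter carriers by beta-galactosidase staining, giving four groups.

With that channel hidden, score furrow presence, eye field size and Elav coverage. The deciding comparison is whether the hairpin's effect differs between carriers and noncarriers. If so, the reporter chromosome modifies your phenotype. If severity matches and could still increase, stripe measurements are reasonable here.

Answer your biological question in the noncarriers. Look for posterior medial photoreceptors as evidence of initiation, and measure phospho-Mad. Should that be normal, examine Wingless next.

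Afterward, test whether reduced division or death explains the loss, using disc size, mitotic counts and P35. Finish with a nonoverlapping hairpin and an RNAi-resistant rescue, both without lacZ.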